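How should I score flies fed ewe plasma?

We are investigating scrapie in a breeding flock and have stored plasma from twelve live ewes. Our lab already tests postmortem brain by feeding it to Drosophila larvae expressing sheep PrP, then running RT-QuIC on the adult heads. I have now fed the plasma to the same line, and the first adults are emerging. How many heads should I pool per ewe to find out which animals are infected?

Keep those flies alive and measure their climbing and survival. Infected brain gives both head seeding and illness, but infected plasma can hasten climbing loss and death while fly RT-QuIC stays negative. Your brain protocol could therefore clear infected ewes.

Each plasma needs both PrP flies and non-PrP flies with the same driver. Include buffer, uninfected plasma and plasma from a confirmed case, matching anticoagulant and storage. Start again if these are missing.

Repeatedly tap down three vials of 15 age-matched, mated females per treatment, counting the top and bottom zones after a fixed interval. Calculate (N + top − bottom)/(2N), where N is all flies in the vial, and fit each vial's slope against age. Record deaths three times weekly for a log-rank comparison.

A ewe is presumptively positive if her plasma causes significantly faster decline than uninfected plasma in PrP flies only. Earlier death supports that call, and negative heads cannot overturn it.

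Evidence is thin and no cutoff is validated, so check your rule on blinded known samples and confirm positives independently in material from the ewe.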